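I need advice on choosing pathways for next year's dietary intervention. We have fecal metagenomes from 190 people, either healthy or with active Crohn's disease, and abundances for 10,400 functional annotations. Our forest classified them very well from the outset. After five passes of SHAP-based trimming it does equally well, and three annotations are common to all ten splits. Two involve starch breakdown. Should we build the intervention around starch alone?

Your groups were easy to separate before any trimming. A handful of annotations can then carry the classifier while other informative pathways are thrown away, so three survivors do not show that starch is all that matters. Demanding agreement across ten splits adds further losses, because a single low ranking excludes an annotation. SHAP tends to lose more this way than averaged Gini importance, with little difference in accuracy to warn you.

Rebuild the list before designing the diet.

1. Keep your ten train/test splits. Train 20 forests inside each training set, giving each its own seed and held-out validation subset.
2. Take each forest's normalized Gini importances, available as `feature_importances_` in scikit-learn, and average the 20 vectors. This is the most important change.
3. Plot the averages from largest to smallest, join the endpoints, and find the point farthest below that line. Keep everything ranked above it, without imposing a fixed count.
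4. Repeat on the retained annotations for at most five rounds. Save each round's median AUC and its lists of annotations selected ten times, at least eight times, and at least once.
5. Begin with the round of highest median AUC. If its unanimous list is tiny, examine earlier rounds, especially the first two, for pathways that later vanish.
6. Verify that the unanimous count flattens as splits accumulate and that test AUC stays near the full model's. Distrust any list from a weak classifier.

Gini's advantage has not appeared in every laboratory, so set its selection frequencies beside your SHAP ones. Be careful about adding categorical clinical variables, since Gini favors predictors with many distinct values.

Finally, confirm the candidate pathways in another cohort. Selection inflates validation AUC, and choosing a round by test AUC makes that optimistic too. Even a reproducible pathway is only a candidate for intervention.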